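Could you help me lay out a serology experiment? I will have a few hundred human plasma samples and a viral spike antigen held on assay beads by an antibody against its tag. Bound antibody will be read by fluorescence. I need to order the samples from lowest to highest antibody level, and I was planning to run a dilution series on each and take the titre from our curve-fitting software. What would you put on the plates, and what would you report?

The most important change is to rank by signal. Your software's titre is probably an EC50, which in these assays agrees weakly or not at all with an independent quantitative test. The likely reason is that it ignores plateau height, which can differ between plasmas by orders of magnitude. Single-dilution signal and area under the curve both agree well.

1. Put antigen-free beads in every well to measure each sample's nonspecific binding.
2. Titrate a positive plasma pool on every plate. It tracks drift and allows calibration against a reference standard.
3. Dilute samples 1/100, a workable choice giving near-maximal signal, though not necessarily the best one. More concentrated plasma adds noise and risks prozone suppression, where excess antibody lowers the signal.
4. Rank by log(antigen-bead signal / empty-bead signal). Twice the signal need not mean twice the antibody.
5. If you need curves, run eight fourfold dilutions from 1/25. Subtract the empty-bead signal and calculate the area over the same log-dilution range for every sample.

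If strong samples bunch at one bead or detector ceiling, try diluting them further first.

This is established for Luminex assays of anti-His-captured SARS-CoV-2 spike with plasma from infected adults, judged against Roche Elecsys S. If yours differs, for example in virus, platform or use of vaccine sera, check first. Titrate about 20 weak to strong samples in duplicate and overlay the curves without rescaling. Compare EC50, area and single-dilution signal with an independent quantitative assay by Spearman correlation, excluding poor fits and prozone-suppressed points. EC50 remains suitable where curves share a plateau and mainly shift sideways, or where clean fits agree well with that assay.

Plan your main run around 1/100 and rank by signal over empty beads.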